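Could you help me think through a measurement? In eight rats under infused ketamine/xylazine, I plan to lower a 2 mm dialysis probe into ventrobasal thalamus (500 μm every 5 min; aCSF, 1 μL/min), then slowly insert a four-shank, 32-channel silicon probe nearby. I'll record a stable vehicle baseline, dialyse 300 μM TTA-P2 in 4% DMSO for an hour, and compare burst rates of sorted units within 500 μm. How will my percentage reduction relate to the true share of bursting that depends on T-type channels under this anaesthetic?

Let's write the measured reduction as roughly the T-dependent share of bursts multiplied by the fraction of those we manage to block. Under ketamine/xylazine, thalamic relay cells hyperpolarise during each down state and then fire low-threshold calcium spikes crowned by bursts, so we expect that share to be very high.

First, does enough drug arrive? Only a fraction crosses the membrane, and a lipophilic compound is also lost to tubing and tissue. But TTA-P2 acts at tens of nanomolar in isolated preparations, and around a micromolar gives essentially full block in slices. Even a hundredfold drop from 300 μM leaves 3 μM. Diffusion over 500 μm should take roughly tens of minutes, so averaging the whole hour would understate the block, whereas the late plateau should be close to complete.

Second, could injury or scarring silence cells and imitate the drug? It would have to remove most bursting just as we switch solutions, after leaving the baseline stable. Insertion damage is greatest early and is limited by our slow descent, while a glial scar takes days to form. That makes it an unlikely contributor. Continued single spikes with unchanged waveforms would confirm that units are still there, although total firing may fall substantially. The vehicle baseline also covers the solvent, provided it contains the same 4% DMSO.

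Third, are we counting the right events? A loose definition admits fast tonic spikes that survive the block. Requiring about 100 ms of preceding silence and intervals of about 4 ms or less keeps that contamination small.

So the percentage reduction should be a good estimate of the true T-dependent share, probably slightly low. Using the last 15 to 20 minutes, we would expect a fall of roughly 90% or more. If residual bursts cluster at the farthest sites or are still declining, we should read them as incomplete block.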